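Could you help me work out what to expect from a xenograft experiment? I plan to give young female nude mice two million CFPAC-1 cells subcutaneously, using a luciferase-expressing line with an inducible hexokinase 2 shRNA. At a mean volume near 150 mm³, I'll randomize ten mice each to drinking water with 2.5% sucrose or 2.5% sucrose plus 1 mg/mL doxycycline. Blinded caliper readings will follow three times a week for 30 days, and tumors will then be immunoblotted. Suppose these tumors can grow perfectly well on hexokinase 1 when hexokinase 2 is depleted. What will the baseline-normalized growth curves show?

Your final number begins with glucose entering a tumor cell. Once doxycycline induces the hairpin, hexokinase 2 should decline over several days, but on your assumption hexokinase 1 supplies enough glucose-6-phosphate to keep building tissue. Even if somewhat less carbon leaves as lactate, the calipers register only the bulk that remains. Luciferase output never enters that measurement, and dividing by starting volume cannot create a systematic gap between randomized groups.

The doxycycline does have somewhere else to go, since it also inhibits mitochondrial ribosomes and could slow growth independently of the hairpin. However, 1 mg/mL in drinking water gives plasma levels of very roughly 1 µg/mL or less, whereas marked growth inhibition generally takes several to tens of µg/mL. Some mitochondrial effect is possible, but it is unlikely to separate the curves beyond ordinary xenograft scatter. Its bitterness could also reduce drinking and body weight, although the sucrose helps, and dehydration severe enough to restrain tumors should show when you weigh the mice.

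I would therefore expect both curves to start at 1 and rise together over the 30 days, probably severalfold, with widening, overlapping error bars and no sustained separation. The final blots should show reduced hexokinase 2 in the doxycycline arm with hexokinase 1 retained, though not necessarily increased. Use a human-selective antibody if possible, because mouse stroma also ends up in the lysate. Overlapping curves with persistent knockdown would mean that these established tumors tolerate that degree of hexokinase 2 loss.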